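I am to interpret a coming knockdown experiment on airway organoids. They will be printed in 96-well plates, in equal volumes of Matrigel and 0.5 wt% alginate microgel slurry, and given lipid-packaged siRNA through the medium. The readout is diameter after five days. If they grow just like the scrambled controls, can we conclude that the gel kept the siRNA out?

That explanation would rest wholly on what the ingredients do separately. A combination can let through particles that its constituents stop, so its barrier has to be measured. By blaming the gel, I might miss an ineffective siRNA, or a gene that doesn't matter for growth.

Lentivirus shows how wrong the guess can be. It labels almost no breast cancer organoids through set Matrigel, yet nearly 90% through this 1:1 composite, despite bulk alginate's fine mesh. Access probably improves, by an unproven route. Lipid-delivered small RNA can also work in printed arrays, although our tissue and reagent need testing.

So I wouldn't conclude exclusion. I'll include a validated positive-control siRNA, deliver both siRNAs through the set gel and in suspension, and measure their target transcripts. I'll suspect the gel only if knockdown succeeds in suspension and fails in the prints.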